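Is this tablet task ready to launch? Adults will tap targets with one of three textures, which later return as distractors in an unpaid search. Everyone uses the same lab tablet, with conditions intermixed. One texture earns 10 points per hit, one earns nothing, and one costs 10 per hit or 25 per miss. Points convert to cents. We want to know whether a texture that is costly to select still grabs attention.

Touchscreen lag is the usual objection, but with one device and intermixed trials it falls on all conditions alike.

What would stop me is that people can cut a fine by performing well. Escaping part of a penalty tends to encourage whatever achieved the escape. Each tap on your costly texture leaves someone 15 points better off than a miss, so any capture could be ordinary reward learning, misreported as an effect of loss. That is probably what happens with colors, and I'd suspect it with textures too.

Before launching, score every miss and timeout as zero, whatever the texture. Let hits on the loss texture cost 10 points four times in five and earn 10 the other time, with the gain texture as its mirror image. Don't explain the rule. In color search, people keep answering loss targets nearly as accurately as neutral ones. Check that this holds for tapping by inspecting pilot accuracy and timeouts by texture and block.

Have the app always serve the texture with the fewest hits so far, so that all get equal successful practice. Finally, add an exit question about why points came and went. If people are finding the texture and declining to tap, it should still distract them at test, particularly those who name it.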